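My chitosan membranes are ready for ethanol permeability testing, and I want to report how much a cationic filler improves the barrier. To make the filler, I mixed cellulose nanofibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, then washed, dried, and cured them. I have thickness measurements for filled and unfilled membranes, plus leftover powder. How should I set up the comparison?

You could end up crediting cationic groups for the effect of ordinary cellulose. After treatment at pH 4, washing before curing can strip essentially all the silane, probably because it condenses slowly.

Check whether your leftover powder has a positive zeta potential after ethanol washing. If it does not, hydrolyze fresh silane at pH 8 for two hours, then react it with fibrils at about 60 mmol/g in 2:1 water/methanol for 24 hours, unheated, at pH 8. Wash, freeze-dry, cure at 110 °C, and retest, expecting some aggregates. Compare membranes containing verified filler, untreated fibrils, and no filler.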